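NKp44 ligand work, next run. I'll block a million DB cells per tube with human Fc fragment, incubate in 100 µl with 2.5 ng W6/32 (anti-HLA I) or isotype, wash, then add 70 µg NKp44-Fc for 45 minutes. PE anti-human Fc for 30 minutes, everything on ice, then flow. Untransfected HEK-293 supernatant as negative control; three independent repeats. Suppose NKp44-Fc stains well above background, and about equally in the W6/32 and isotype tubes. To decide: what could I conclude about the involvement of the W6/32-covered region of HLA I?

A blocking antibody only tests a site if it occupies most copies of that site. For an IgG of about 150 kDa, 2.5 ng is roughly 17 fmol, or ten billion molecules. Spread over a million cells, that gives about 10,000 antibodies per cell, covering at most 20,000 HLA molecules if every antibody binds with both arms. A B-cell line typically carries roughly 100,000 to a million HLA I molecules per cell. At best I would cover about 2–20%, and probably less, since binding at around 0.17 nM won't go to completion.

Most HLA I will therefore still be free when I add the large excess of NKp44-Fc. Staining would look about the same in both tubes whether or not NKp44 needs the W6/32 region, and three repeats won't change that.

I could conclude that NKp44-Fc binds DB cells, but nothing about the involvement of that region.

First I'll check whether 2.5 ng is a slip for 2.5 µg. Then I'll titrate W6/32 over roughly 0.1–10 µg per tube and confirm saturation by showing that labelled W6/32 added afterwards no longer binds. I'll repeat the block at that dose with matched isotype, using a subsaturating amount of NKp44-Fc so that a reduction is visible. Unchanged staining under those conditions would count against a need for the covered region.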